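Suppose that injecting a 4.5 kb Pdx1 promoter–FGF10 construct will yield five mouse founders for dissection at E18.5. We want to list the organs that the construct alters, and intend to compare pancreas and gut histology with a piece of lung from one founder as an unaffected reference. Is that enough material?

This construct also acts in lung, malforming it with probability p of about one half. Assuming founders are independent, all n escape with probability (1 − p)^n. At least one is therefore affected with probability 1 − (1 − p)^n, or about 50% for one founder and 97% for five.

Equating that with detection assumes that you examine the affected tissue. Sometimes only one lobe is involved, so taking a single piece lowers the odds. Therefore, examine every lobe of all five at E18.5, ahead of deaths around birth, and make nontransgenic littermates the reference.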